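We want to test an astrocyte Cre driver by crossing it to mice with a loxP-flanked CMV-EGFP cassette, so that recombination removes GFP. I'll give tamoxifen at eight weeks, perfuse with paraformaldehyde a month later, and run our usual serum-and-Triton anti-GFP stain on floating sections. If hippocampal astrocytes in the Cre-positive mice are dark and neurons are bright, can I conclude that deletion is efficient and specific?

Your evidence would be a missing antibody signal in chemically modified material. A protein whose binding site is obscured gives the same reading as one that has gone. Blots of the lipid carrier ApoE have this problem: attached sugars weaken one antibody's signal, possibly by covering its site, and can mimic a fall in secretion until they are removed.

For you, the modification is fixation and the apparent fall is deletion. In aldehyde-fixed brain, astrocytes can stain weakly with their GFP still present, probably through masking, even beside bright neurons. You could therefore overestimate recombination, or credit a driver that does very little.

First show that you can see GFP in the astrocytes of Cre-negative reporter littermates. Before blocking, heat sections for 15 minutes at 80°C in 0.1 M Tris, pH 8.0, plus 50 mM glycine, and compare them with unheated neighbours. Include mice without the reporter to set thresholds for each treatment, and hold imaging settings constant. If heat reveals more astrocytes without labelling those negatives, use it for every genotype. Then estimate deletion from the drop in the GFP-positive fraction of astrocytes between identically treated Cre-negative and Cre-positive mice.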